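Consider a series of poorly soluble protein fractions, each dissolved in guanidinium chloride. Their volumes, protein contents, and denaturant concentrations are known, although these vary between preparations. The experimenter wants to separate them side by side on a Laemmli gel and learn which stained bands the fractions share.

A band requires SDS-coated protein to leave the well. Guanidinium forms an insoluble salt with dodecyl sulfate, which seems to make cleanup essential. Yet samples near 3 M can still resolve, probably because enough protein migrates early while the solid stays put. The procedure follows from that picture.

Because salt affects the local electric field, all lanes need the same concentration. For volume V at molarity C, adding x of 8 M stock requires CV + 8x = 3(V + x), so x = V(3 − C)/5. Diluting with water w requires CV = 3(V + w), so w = V(C/3 − 1). Match protein loads afterward, add a quarter volume of 5× Laemmli buffer, boil, and load at once.

Because protein must escape before anything is rinsed out, apply 80 V until solid has formed and the dye is within the stacking gel. What remains is an obstruction and surplus salt. Therefore, disconnect the power, flush the wells, and exchange the running buffer before continuing and staining.

This mechanism is inferred, and evidence is limited. Test for losses using standards with and without guanidinium in widely spaced lanes.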